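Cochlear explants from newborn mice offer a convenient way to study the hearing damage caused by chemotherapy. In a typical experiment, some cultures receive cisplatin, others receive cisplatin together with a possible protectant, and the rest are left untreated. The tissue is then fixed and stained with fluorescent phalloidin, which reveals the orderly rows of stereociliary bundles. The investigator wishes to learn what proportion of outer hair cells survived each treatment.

The customary approach equates bundles with surviving cells, but cisplatin can leave a bundle standing where no cell body remains. Toxicity is then modestly understated, and partial protection may look complete. The remedy is double labeling. Stain the bodies for myosin VIIa, examine successive focal planes beneath each bundle, and exclude any bundle lacking a body of its own. Apply this criterion to every culture, then express each treatment's mean as a percentage of the control mean. Surface counting alone is better suited to gentamicin, which leaves far fewer such remnants.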